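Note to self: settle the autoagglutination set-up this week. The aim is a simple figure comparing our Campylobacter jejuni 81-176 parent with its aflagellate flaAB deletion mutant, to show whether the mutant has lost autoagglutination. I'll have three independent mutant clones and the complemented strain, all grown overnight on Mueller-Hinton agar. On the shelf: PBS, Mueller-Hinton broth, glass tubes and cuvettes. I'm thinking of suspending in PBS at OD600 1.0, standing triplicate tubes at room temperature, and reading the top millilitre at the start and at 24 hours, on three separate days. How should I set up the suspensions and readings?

The readout depends on clumps sinking much faster than single cells, so I want a rough speed for each. A Campylobacter cell behaves approximately like a sphere under a micrometre across, a little denser than water, and should settle a millimetre or two per day. The top millilitre of a narrow glass tube is about a centimetre deep. A dispersed mutant might therefore lose a tenth or two of its reading overnight without agglutinating at all.

Settling speed rises with the square of diameter, so aggregates ten times wider should fall centimetres over the same period, even allowing for their loose packing. At OD600 1.0, with a billion or more cells per millilitre, encounters are plentiful. The parent should clear the upper layer far more thoroughly than passive settling clears the mutant, and 24 hours suits a figure about whether the phenotype is lost.

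Could swimming keep the parent suspended and disguise the difference? Motility is unlikely to last long in nutrient-free buffer in room air, and large clumps sink regardless. Growth is no real concern either, since C. jejuni does not multiply at room temperature, and broth would only add ingredients without any benefit. Cells may round up or lose viability, but this is an optical measurement, and such changes should be modest beside wholesale clearing, which also leaves a visible deposit.

An unrelated mutation is addressed by the three independent clones and the complemented strain. Dividing by the starting reading handles small differences in density, and three separate days capture variation between cultures. I see no gap that calls for a pilot or a time course.

I would proceed with PBS at OD600 1.0, reading a millilitre of each freshly mixed suspension as the starting value and dispensing 2 mL into each of three identical tubes. Stand them undisturbed at room temperature, gently withdraw the top millilitre at 24 hours, and plot the percentage of starting OD remaining, with each day's mean as one replicate.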